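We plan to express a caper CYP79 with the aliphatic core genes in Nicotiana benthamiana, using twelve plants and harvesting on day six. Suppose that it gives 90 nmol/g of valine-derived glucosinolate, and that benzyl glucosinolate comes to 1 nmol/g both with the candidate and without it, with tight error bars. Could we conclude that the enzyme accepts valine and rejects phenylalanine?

Most people would first ask whether the enzyme was poorly expressed, but that much valine product would dispose of the worry. I'd look instead at the step from equal totals to equal origins. When something new is added to a system that already makes a product, it can displace the old source while supplying the product itself, and the total conceals the exchange.

Here the old source is presumably host oximes, which feed the same downstream enzymes as your candidate. Highly active CYP79s can make such background undetectable. The evidence is thin, and competition is only a plausible explanation, but yours would be just that sort of enzyme. You could therefore be dismissing a real minor substrate, and more plants would only narrow the error bars around a biased difference.

You could conclude that it uses valine, but phenylalanine would be unresolved, because a signal equal to the control may come entirely from the enzyme. Its contribution lies between 0 and 1 nmol/g, before sampling error. Include the valine- and isoleucine-using CYP79D2, with the same downstream genes and strain doses, and report unsubtracted values beside both controls and the detection limits. If CYP79D2 is comparably active and abolishes the benzyl signal, while your candidate's persists, that suggests weak real activity. Check it by giving microsomes phenylalanine alone and looking for the oxime. The profile also depends on the partner genes, so repeat with the aromatic core set before excluding any substrate.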